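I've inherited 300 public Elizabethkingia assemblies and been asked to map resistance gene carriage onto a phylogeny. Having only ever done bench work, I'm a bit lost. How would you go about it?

I'd do the analysis on usegalaxy.eu, which is free and needs no coding, and draw the figure in iTOL. Take ten genomes through first, using accession numbers as file names so that tree and table labels match.

Start with QUAST and CheckM, keeping assemblies of roughly 3.5 to 4.7 Mb with over 95% completeness and under 5% contamination. Confirm species with FastANI against type strains, using about 95% as the boundary, because many E. anophelis are deposited as E. meningoseptica.

For the tree, annotate with Prokka, make a core gene alignment with Roary, and run IQ-TREE with GTR+G and 1,000 ultrafast bootstraps. With several species, lower Roary's identity threshold to about 85 to 90%. Mashtree is much quicker if you only need broad groupings, while Snippy is better within an outbreak lineage.

Call resistance genes with AMRFinderPlus, cross-check with ResFinder, turn the results into a presence and absence table, and load that onto the tree using iTOL's binary dataset template.

Expect blaB, blaGOB and blaCME almost everywhere, since they're intrinsic. Their variants and any acquired genes are the interesting part. Databases cover this genus poorly, so check surprising absences with tblastn, and don't read a missing gene as susceptibility. If you also try CARD's RGI tool, include Loose hits, because its default score cutoffs can hide even a nearly identical gene. Then filter out the noise, starting with at least 80% identity and near full length.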